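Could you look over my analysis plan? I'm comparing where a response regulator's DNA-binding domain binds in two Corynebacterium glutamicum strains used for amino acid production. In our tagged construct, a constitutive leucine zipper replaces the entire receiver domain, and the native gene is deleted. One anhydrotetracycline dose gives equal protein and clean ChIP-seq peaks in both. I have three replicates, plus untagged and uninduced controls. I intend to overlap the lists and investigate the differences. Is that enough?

Yes, go ahead with the data you have. I would ask for more with an intact, phosphorylation-dependent regulator, whose phosphorylated fraction can differ about fivefold between strains and obscure sites in either one. That case merits low and high induction with Phos-tag measurements. Reports on it are mixed, so check it directly if you return to the full-length protein. Your construct has no receiver domain to phosphorylate and dimerizes through the zipper, so this concern doesn't apply.

1. Call peaks against your controls with the same criteria in both strains, such as enrichment above four and an irreproducible discovery rate below 0.05.
2. Align the genomes, overlap the lists, and compare enrichment at corresponding sites.
3. Revisit unmatched peaks at a lower enrichment cutoff, so that near misses aren't counted as differences.
4. Examine the remaining sites for absent genes or promoter changes.

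Describe the results as binding sites of the fusion protein, and consult mutant transcriptomes before claiming that the native regulator controls those genes.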